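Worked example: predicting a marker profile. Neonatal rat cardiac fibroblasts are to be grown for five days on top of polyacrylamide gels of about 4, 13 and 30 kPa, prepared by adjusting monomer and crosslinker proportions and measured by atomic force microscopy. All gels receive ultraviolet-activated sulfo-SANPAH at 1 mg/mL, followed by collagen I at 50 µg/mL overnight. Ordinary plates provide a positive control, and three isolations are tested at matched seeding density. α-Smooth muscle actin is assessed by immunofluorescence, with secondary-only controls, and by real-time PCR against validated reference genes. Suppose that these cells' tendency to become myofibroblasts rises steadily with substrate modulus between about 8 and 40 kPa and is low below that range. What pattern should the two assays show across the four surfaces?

The obvious prediction is that α-smooth muscle actin rises with stiffness, since 4 kPa lies below the responsive range, 13 kPa near its lower end and 30 kPa well up it.

Changing monomer and crosslinker also changes pore size, and possibly the spacing of collagen anchors. To upset the prediction, this would have to act against stiffness strongly enough to reorder the gels. However, all three receive the same linker and collagen treatment, and their pores are small compared with collagen fibrils. Any looser tethering on the softer gels would also reduce the resistance that cells feel, pushing in the same direction as the modulus.

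The graded pattern therefore holds. At 4 kPa, expect the least transcript and mostly faint, diffuse staining. At 13 kPa both measures should be intermediate, and at 30 kPa transcript should be higher still, with many cells showing bright stress fibres. Ordinary plates should be strongly positive, probably matching or exceeding 30 kPa, while secondary-only controls show just background.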